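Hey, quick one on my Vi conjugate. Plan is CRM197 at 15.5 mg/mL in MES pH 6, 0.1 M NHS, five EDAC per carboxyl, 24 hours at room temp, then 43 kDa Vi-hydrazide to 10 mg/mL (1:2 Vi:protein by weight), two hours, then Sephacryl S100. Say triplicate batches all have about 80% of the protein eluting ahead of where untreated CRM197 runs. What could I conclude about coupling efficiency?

The thing I'd look at is what CRM197 does during the 24 hours before it meets any Vi. It has about 39 lysines as well as its carboxyls, and you're holding it at roughly 0.27 mM with around 85 mM EDAC. Working at pH 6 slows attack by amines, but doesn't stop it. At that concentration, a whole day is likely to produce substantial covalent dimers and larger aggregates. Meanwhile, EDAC and the NHS esters hydrolyse over hours, leaving less activated protein for the hydrazide.

Would the column tell you? Sephacryl S100 excludes globular proteins above roughly 100 kDa, so even a CRM197 dimer, at 117 kDa, runs at or near the void, alongside conjugate. Crosslinking could therefore account for much or all of your 80%, and would repeat nicely across batches. Finding sugar in those fractions wouldn't settle it either, because free 43 kDa Vi is an extended, charged chain that also elutes early.

You could conclude that about 80% of the recovered protein has become larger, but you couldn't assign a coupling efficiency, and I'd expect much of that material to be crosslinked CRM197. Run the identical activation without Vi, plus Vi-hydrazide alone. I'd also cut activation to roughly 15–60 minutes and remove excess EDAC before adding Vi, checking that the protein-only control stays monomeric. Then measure attachment directly, for example by capturing with anti-CRM197 and assaying bound and free Vi, using an unreacted mixture as the blank.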